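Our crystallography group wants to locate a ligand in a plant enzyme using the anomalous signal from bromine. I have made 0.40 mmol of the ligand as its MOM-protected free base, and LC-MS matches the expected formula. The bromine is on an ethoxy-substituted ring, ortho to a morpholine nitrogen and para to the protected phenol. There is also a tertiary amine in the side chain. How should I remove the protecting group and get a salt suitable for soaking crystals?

Bromination of a very electron-rich ring can be reversible in acid. Your product will have hydroxyl and amino donors positioned to favor protonation at the carbon holding bromine, and a halide ion can then take that bromine away.

This makes the customary HCl in methanol a poor first choice. Chloride and the departing bromine form a chlorinating mixture, so some ligand may end up carrying hydrogen or chlorine at that position. Either analogue might occupy the same pocket and weaken your bromine signal. Use HBr instead, so that the halogen released is Br₂ and can regenerate the ligand you want.

Begin with a few milligrams, scaling the following amounts down. The approach rests on one susceptible compound and a likely mechanism, so your own LC-MS check matters.

For 0.40 mmol, dissolve the free base in 4 mL of dry methanol and chill it to −60 °C. Working in a hood, add 0.12 mL of acetyl bromide drop by drop. This is about 4 equivalents, and it gives off heat as it generates HBr. Stir for 30 minutes in the bath and roughly 12 hours at room temperature. When you have confirmed complete deprotection, evaporate under vacuum and collect the hydrobromide without an aqueous workup.

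Keep every source of chloride out of the reaction. Leave out electron-rich cation scavengers as well, since any bromine they capture cannot return to your ligand.

Next, look at the crude mass spectrum. If the product's ⁷⁹Br ion is M, you want equal peaks at M and M + 2. A 3:1 pair beginning at M − 44 indicates the chloro analogue, and an ion at M − 78 without a halogen pattern indicates debromination. Proton NMR is insufficient because both halogenated compounds have the same aromatic splitting.

Finally, measure the salt stoichiometry by halide or elemental analysis before calculating your soaking concentration. The aryl morpholine nitrogen may retain HBr along with the side-chain amine.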